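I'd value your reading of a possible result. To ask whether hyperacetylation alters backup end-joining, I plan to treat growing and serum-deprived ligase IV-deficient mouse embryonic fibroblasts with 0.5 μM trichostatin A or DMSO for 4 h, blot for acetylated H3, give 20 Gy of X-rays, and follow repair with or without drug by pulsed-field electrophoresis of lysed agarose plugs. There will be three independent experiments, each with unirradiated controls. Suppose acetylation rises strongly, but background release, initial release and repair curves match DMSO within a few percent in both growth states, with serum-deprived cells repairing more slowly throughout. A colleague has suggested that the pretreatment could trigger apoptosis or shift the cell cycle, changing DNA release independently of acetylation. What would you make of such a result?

I'd read it as a sound negative result: strong hyperacetylation from trichostatin A doesn't measurably change bulk backup end-joining under these conditions, and it doesn't rescue the slower repair in serum-deprived cells.

I did wonder about apoptosis and the cell cycle, since the drug can affect both, so let me think through what each would do to your gels. Apoptotic fragmentation would let DNA out of the plugs without irradiation, yet your unirradiated drug and DMSO samples match. A cell cycle shift would matter mainly through the S-phase fraction, because replicating DNA tends to stay trapped in the well. That would alter the initial release after 20 Gy, and this matches too. Four hours is also only a small part of a fibroblast cycle lasting roughly a day, and the serum-deprived cells are mostly out of cycle already.

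Could either be hiding a real change in repair? It would have to cancel that change almost exactly along the whole curve, in both cycling and resting cells, while leaving background and initial release untouched. That is too much of a coincidence to take seriously.

Meanwhile, the blot shows that the drug worked, and the difference between growth states shows that the assay can detect altered repair. With three experiments agreeing within a few percent, I'd conclude that low global histone acetylation is unlikely to be what holds back this pathway after serum deprivation.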